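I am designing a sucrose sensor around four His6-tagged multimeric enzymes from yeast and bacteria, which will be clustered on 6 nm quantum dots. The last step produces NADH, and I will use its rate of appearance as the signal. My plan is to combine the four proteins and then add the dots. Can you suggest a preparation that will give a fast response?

Try building the clusters one enzyme at a time, beginning with the one that acts on sucrose. Combining everything first may sacrifice flux. With seven E. coli glycolytic enzymes, pathway order outperforms premixing on CdSe/ZnS nanoplatelets, reverse order underperforms it, and supplying 4 nm dots in portions helps further. Your enzymes and dots are different, and labs get differing results, so include a comparison.

1. Model the cascade with rate constants measured on the dots to choose enzyme ratios.
2. Titrate the dots at fixed enzyme levels, since particle supply can change output severalfold.
3. Add a quarter of the dots to buffer, follow with the first enzyme, mix gently and wait 10 minutes. Repeat through the fourth enzyme.
4. Also prepare pathway-order and reverse assemblies with all the dots present initially, your premix, and enzymes without dots. Make each independently three times with matched amounts.
5. Hold everything for the same period, at least 3 hours, at 4 °C in darkness. Add sucrose and cofactors, and read with minimal shaking.

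Build the sensor with the fastest ordered preparation, provided its lead over the premix exceeds the variation between preparations. Otherwise, keep the premix.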